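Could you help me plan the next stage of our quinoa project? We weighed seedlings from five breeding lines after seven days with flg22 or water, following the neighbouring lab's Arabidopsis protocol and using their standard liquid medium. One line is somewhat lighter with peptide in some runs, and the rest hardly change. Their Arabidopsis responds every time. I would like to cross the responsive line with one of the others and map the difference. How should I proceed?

Hold off on the cross until you know whether the difference survives in sucrose-free medium. Check your neighbours' recipe, which probably includes 1% sucrose. In poppy, that medium can leave responsive cultivars looking unaffected or erratic, exaggerating the differences between them. Arabidopsis responds anyway, so its success vouches for the peptide alone. Support for this effect is narrow and may not extend to quinoa, but checking takes weeks, whereas mapping takes generations.

1. Sow all five lines on solid Murashige and Skoog (MS) medium and allow two to five days for germination. Sucrose can stay in this agar.
2. Assign at least eight seedlings per line to each of four conditions: no sucrose with water, no sucrose with 5 µM flg22, 1% sucrose with water, and 1% sucrose with 5 µM flg22.
3. Use 24-well plates containing 500 µL per well of liquid MS with vitamins, at pH 5.7. Keep MS strength identical and skip medium replacement throughout, so that any change can be assigned to sugar.
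4. Weigh after five to seven days at 23–25 °C on a 16-hour photoperiod.
5. Compute percent inhibition as 100 × (1 − mean treated weight / mean mock weight), keeping lines, media, and experiments separate.
6. Replicate independently, and adopt the medium in which controls thrive and inhibition recurs.

If all five lines are similarly inhibited without sucrose, report the original contrast as medium-dependent. It would give you no grounds for mapping a loss of flg22 perception. If a line remains unaffected while others respond consistently, test its oxidative burst with luminol on leaf discs or Amplex Red on roots, beside a responsive line. A line that repeatedly lacks both responses is a much better candidate for your insensitive parent.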